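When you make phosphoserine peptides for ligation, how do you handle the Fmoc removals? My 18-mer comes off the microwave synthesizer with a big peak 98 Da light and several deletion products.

Do every Fmoc removal at room temperature once phosphoserine is on the chain. Hot piperidine eliminates the protected phosphate to give dehydroalanine, hence the missing 98 Da. Use the monobenzyl building block and 20% piperidine in DMF, twice for 5 to 10 minutes. The deprotection of phosphoserine itself is the most vulnerable, so try 50% cyclohexylamine in DCM there if elimination persists.

The deletions probably arise because the phosphate retains piperidine, which consumes activated amino acid. From phosphoserine onwards, double couple with 5 equivalents of amino acid, slightly less HATU and 10 of DIPEA, rising to 15 for phosphoserine itself.

Before resynthesising, check that the light species has its own retention time. If it coelutes exactly with the phosphopeptide and shrinks at lower cone voltage, it is forming in the spectrometer.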